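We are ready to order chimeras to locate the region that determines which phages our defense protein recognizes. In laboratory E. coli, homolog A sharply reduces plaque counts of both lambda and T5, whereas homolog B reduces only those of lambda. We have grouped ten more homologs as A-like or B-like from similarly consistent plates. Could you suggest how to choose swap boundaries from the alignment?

Your boundaries depend on B-like proteins really sparing T5, which the plates have not established. Plaques can appear in normal numbers despite reduced yield per infection, however consistent the counts. You could end up mapping a difference in strength and calling it recognition.

Before ordering, measure liquid replication of both phages on all twelve homologs and empty vector. Use equally induced, equally dense exponential cultures with matching growth rates. Inoculate these and a cell-free input tube with one dose, around 0.005 phage per cell. Shake for roughly three hours, letting a pilot identify when control amplification exceeds a hundredfold but is still climbing. Titer the cleared supernatants on one undefended host. From three or more biological replicates, estimate log10(control R / homolog R) and its uncertainty, where R is output divided by input.

Regroup the homologs using both assays, since liquid's advantage is known from just one defense family. If B inhibits T5, reconsider your parents. If B is negative in both, swap regions that track the revised groups, placing junctions in conserved stretches, and test the chimeras both ways.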